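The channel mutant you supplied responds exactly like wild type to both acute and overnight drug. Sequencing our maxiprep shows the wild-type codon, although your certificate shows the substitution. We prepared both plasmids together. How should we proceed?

Most likely the maxiprep is wild type through a swap or cross-contamination during the parallel preparations, although we can't yet exclude an error in our supply. Please set aside the mutant results for now.

Sequence the original tube we supplied and both maxipreps across the site, checking for mixed peaks. If your wild-type prep carries the substitution, the two were swapped, and its data need reviewing too.

If the original is mutant, retransform it, pick two or three single colonies and prepare them separately from wild type. Confirm by whole-plasmid sequencing before repeating both drug tests.

If the original reads wild type or mixed, or none remains, send us the traces and lot number so we can check our stock and arrange a verified replacement.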